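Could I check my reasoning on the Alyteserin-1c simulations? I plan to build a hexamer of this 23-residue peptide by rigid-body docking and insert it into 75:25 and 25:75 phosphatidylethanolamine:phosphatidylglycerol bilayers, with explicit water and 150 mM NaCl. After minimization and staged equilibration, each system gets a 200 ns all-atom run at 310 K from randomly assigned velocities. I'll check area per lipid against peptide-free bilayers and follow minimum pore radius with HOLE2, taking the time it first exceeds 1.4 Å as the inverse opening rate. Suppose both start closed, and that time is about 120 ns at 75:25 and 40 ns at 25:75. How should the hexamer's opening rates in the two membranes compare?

The tempting calculation is 1/120 ns against 1/40 ns, or about 8 and 25 per microsecond. But each run supplies just one waiting time. If opening is a random barrier crossing, those times are roughly exponentially distributed, with a standard deviation as large as the mean. With identical true rates, one run would take at least three times longer than the other half the time. Your pair gives a 95% interval for the rate ratio of roughly 0.08 to 120, so the scatter overwhelms the apparent effect.

The clock may also be timing relaxation of the docked model. Side chains rearrange over picoseconds to nanoseconds, while helix packing can take hundreds of nanoseconds or longer. Lipids diffusing at roughly 0.01 nm² per ns move only 1 to 2 nm before your crossings, so the hexamer's surroundings still partly reflect how you built them. Area per lipid can look settled well before those contacts are.

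Finally, 1.4 Å is about the radius of one water molecule. A side-chain movement of a few tenths of an ångström could briefly cross that threshold without producing a lasting pore. This matters if the trace hovers near the cutoff, but much less if it jumps and stays high.

These results therefore cannot rank the opening rates. The PG-rich trajectory crossed first, but equal rates or the reverse order remain quite compatible with that. To resolve a threefold difference, start with roughly 20 runs per composition, with independently built and equilibrated lipid arrangements, and define opening as sustained widening with a continuous water column. Estimate each rate as the number of openings divided by total time spent closed, including runs that never open, and check that the survival curves are approximately exponential. Twenty events each would pin the ratio to within about twofold, for this assumed hexamer structure.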